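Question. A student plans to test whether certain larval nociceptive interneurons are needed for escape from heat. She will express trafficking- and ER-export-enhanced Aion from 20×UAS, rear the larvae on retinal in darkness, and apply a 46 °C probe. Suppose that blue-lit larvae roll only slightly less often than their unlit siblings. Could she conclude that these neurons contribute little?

Model answer. She could not. Her reference group contains a tool that is both efficiently delivered and heavily produced. Efficiency reduces the quantity required, and an oversupply can compromise function without activation. Switching the tool on then removes only what function remains.

Her unlit siblings may therefore have lost much of the neurons' contribution already. The small difference would understate their role, and she might dismiss an important part of the circuit.

Enhanced Aion needs less expression than its parent. In larval nociceptive interneurons it impairs baseline responses from 20×UAS, through an unknown mechanism, while 5×UAS is adequate for silencing. She should repeat the experiment with 5×UAS at attP2, first establishing that unlit, retinal-fed larvae escape heat like parental and no-retinal controls. Only with that normal baseline, and confirmed inhibition, would a small effect of light suggest a small contribution.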